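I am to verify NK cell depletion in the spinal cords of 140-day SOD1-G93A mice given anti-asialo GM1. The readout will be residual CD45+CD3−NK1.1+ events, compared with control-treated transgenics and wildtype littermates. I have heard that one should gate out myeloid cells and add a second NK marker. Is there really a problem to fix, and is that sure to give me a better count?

Yes, the staining is real. In symptomatic cords of this model, more microglia and other myeloid cells stain for NK1.1 than in wildtype, with one panel at any rate. And yes, my gate has nothing to keep them out, so I could mistake them for surviving NK cells.

A better count is not guaranteed. The remedy is workable, but it has not been shown to outperform the ordinary gate. The staining also varies between labs, so I need to look at our own cords.

I will use Fc block and a viability dye, and plot live, single gated events from all three groups against CD45, CX3CR1 and F4/80. Fluorescence-minus-one and isotype tubes will show background, and undepleted spleen will be my positive control. If myeloid events are scarce throughout, they are not distorting the count. Otherwise I will remove CD45-intermediate CX3CR1+ and CD45-high F4/80+ cells and recount. A CD11b dump could hide mature NK survivors, so I won't use one.

I will judge depletion on the nonmyeloid events that also carry NKp46.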